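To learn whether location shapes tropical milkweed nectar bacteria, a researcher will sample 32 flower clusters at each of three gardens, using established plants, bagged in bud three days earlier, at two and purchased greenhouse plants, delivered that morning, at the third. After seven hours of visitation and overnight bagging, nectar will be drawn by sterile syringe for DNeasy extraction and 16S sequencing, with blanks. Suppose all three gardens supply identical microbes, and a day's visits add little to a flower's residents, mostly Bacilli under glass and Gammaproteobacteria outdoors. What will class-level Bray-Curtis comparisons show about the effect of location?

Let's follow the bacteria from their source. At two gardens, the flowers develop outdoors and carry mostly Gammaproteobacteria. At the third, they arrive with Bacilli acquired under glass. Seven hours of visits add little, and overnight bagging mainly lets the residents multiply. The syringe therefore collects a community reflecting where each plant was raised, and plant origin is completely confounded with the third garden.

Could processing erase that difference? DNeasy without strong lysis can leave tough Bacilli cells and spores behind, and sparse nectar DNA competes with reagent contaminants and plant organelle sequences. Blanks and filtering help with the latter two. Lysis bias would have to be severe to hide the contrast: if we start with 80% Bacilli and recover them only a third as efficiently, we still read about 57%.

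The surviving reads are then pooled by class, which preserves exactly this distinction. As a rough illustration, communities split 80:10 and 10:80 between the two classes, with the remainder shared, have a Bray-Curtis dissimilarity of 0.7. Sampling 32 clusters per garden makes that difference convincing without identifying its cause.

We should expect the two established gardens to overlap and the third to separate strongly, probably giving a significant apparent location effect even though all three supply identical microbes. That effect would really be greenhouse history. To test location, we should distribute plants from one source across all gardens, let new flowers develop there, and sample some on arrival. In the present design, only the two established gardens offer a fair comparison.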